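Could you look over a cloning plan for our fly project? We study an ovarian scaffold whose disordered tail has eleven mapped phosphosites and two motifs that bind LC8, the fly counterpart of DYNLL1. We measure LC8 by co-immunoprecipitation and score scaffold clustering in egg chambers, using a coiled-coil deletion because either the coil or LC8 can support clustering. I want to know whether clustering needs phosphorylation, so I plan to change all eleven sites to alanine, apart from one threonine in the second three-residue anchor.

Your co-immunoprecipitation signal arises from LC8 gripping about eight residues at each motif, mostly the anchor and what precedes it. An alanine five residues upstream can loosen that grip, and small losses at two motifs add up. Your mutant could therefore stop clustering for reasons unrelated to phosphate.

1. Mark each anchor, at least five residues before its first position, and a small downstream margin. Count borderline sites as inside.
2. Change only sites outside these footprints in your main transgene.
3. Mutate the inside sites in separate transgenes, singly and together, keeping the other motif untouched in each single mutant.
4. Compare binding and clustering with the parent and an anchor-disabled control, all lacking the coil. Take partial binding losses seriously.
5. Measure binding before and after kinase activation, and compare unphosphorylated wild-type and mutant fragments. A difference between those fragments cannot reflect lost phosphate.

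These boundaries rest on limited mammalian evidence, so the fragment check matters in flies. If the main transgene clusters, the removed sites are dispensable for clustering, while the retained sites await their own tests.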